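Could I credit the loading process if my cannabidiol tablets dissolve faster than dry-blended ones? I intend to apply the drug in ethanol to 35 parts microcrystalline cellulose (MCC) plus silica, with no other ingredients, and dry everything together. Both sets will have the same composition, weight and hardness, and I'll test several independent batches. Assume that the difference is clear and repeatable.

Evaporating a solution on a bulk filler can alter the particles as well as the deposit, so it doesn't always help release. Ezetimibe meant for a swelling carrier, for instance, can lose to a dry blend when MCC joins the drying step.

Why some formulations slow down and others speed up is unknown, but yours differs from that one. You have no swelling superdisintegrant to load, and cannabidiol on this much MCC plus silica is a system where drying together speeds release. Results vary between labs, so the ranking needs checking, but your matched blend already does that.

So yes, that outcome would support crediting the process for this formulation. Dry everything together as planned, and compare the times to half dissolution.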